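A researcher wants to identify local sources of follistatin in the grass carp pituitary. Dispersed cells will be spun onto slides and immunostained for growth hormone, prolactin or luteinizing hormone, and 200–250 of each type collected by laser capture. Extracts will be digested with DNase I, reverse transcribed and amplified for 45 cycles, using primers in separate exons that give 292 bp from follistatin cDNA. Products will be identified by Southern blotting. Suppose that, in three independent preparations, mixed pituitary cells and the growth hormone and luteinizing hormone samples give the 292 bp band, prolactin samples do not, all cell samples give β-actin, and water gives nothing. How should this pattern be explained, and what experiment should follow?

If this pattern gave you the wrong cell sources, I would look first at what the water and actin controls cannot see, which is where the template came from. Forty-five cycles could amplify a trace of genomic DNA that survived the DNase. However, your primers sit in separate exons, so genomic template would give a longer product or none. You would need something like an intronless gene copy to get 292 bp, and that should appear in the prolactin samples too. I would dismiss this explanation, although a reaction without reverse transcriptase is an easy confirmation.

The other unseen step is capture. A few follistatin-rich neighbours, such as folliculostellate cells, could supply a band, and the Southern blot would confirm its identity without revealing its source. But dispersed cells on a slide are much easier to pick cleanly than cells in a section. Contamination would also have to accompany both growth hormone and luteinizing hormone cells while sparing prolactin cells in three preparations. Selective adhesion could do that, but it is less likely than real expression.

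I would read the result as showing that somatotrophs and gonadotrophs express follistatin mRNA, while lactotrophs have none detectable under these conditions. Actin shows that the prolactin samples contained amplifiable material, though it cannot exclude very low follistatin expression. Other, unsampled cell types may also contribute to the mixed-cell band.

Next, I would confirm the assignment in pituitary sections by combining follistatin in situ hybridisation with immunostaining for each hormone. Then test whether these cells form a local feedback circuit. Treat pituitary cultures with activin, growth hormone or luteinizing hormone, remove the endogenous hormones with neutralising antibodies in parallel, and measure follistatin mRNA and secreted protein. Adding follistatin with and without activin, while measuring hormone transcripts and release, would show what the locally made protein could be doing.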